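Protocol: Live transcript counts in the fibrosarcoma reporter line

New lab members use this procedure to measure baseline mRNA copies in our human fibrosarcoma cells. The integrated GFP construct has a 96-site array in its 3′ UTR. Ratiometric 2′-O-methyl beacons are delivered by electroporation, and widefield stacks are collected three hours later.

Load the smallest dose that gives plateau detection without altering expression, starting around 0.4-0.8 µM.

1. Locate the plateau by scoring matched/FISH spots at 5 hours across 0.05-5 µM, using coding-region single-molecule FISH. Extra probe adds no detection, and 1.6 µM or more can elevate mRNA and protein by the next day.
2. Run quantitative RT-PCR and flow cytometry against mock-electroporated cells, because FISH would also count any added transcripts.
3. Make that comparison at both 3 and 24 hours, since early effects are uncertain.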